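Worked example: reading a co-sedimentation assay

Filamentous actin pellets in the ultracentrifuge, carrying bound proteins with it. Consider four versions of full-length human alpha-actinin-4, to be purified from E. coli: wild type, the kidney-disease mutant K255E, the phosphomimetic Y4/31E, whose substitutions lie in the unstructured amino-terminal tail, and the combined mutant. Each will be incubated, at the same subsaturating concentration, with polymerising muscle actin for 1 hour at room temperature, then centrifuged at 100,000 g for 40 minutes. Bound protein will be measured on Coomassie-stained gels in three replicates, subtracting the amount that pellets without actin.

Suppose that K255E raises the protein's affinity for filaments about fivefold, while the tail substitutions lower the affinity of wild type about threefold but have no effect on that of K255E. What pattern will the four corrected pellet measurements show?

Let's set the wild-type dissociation constant to 1. We then have 0.2 for K255E, 3 for Y4/31E and 0.2 for the combined mutant. With sites in excess, the bound fraction is S/(S + Kd), where S is the free site concentration. At S = 1, we get roughly 50%, 83%, 25% and 83%, respectively.

Could we hit a ceiling? The filaments aren't saturated, but we can run out of free alpha-actinin. At S = 10, we get roughly 91%, 98%, 77% and 98%, so the order survives, although the upper gap becomes hard to see. Erasing the whole pattern would take a much larger excess, which nothing here indicates.

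Timing is comfortable, since binding typically exchanges over seconds to minutes, against our hour of incubation. Filaments pellet well within 40 minutes, and the no-actin subtraction accounts for the much slower free dimer and any aggregates.

We therefore expect K255E and the combined mutant to give the largest, roughly equal pellets, wild type an intermediate one, and Y4/31E the smallest. The differences will be less than fivefold and threefold, because bound fraction levels off as affinity rises.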